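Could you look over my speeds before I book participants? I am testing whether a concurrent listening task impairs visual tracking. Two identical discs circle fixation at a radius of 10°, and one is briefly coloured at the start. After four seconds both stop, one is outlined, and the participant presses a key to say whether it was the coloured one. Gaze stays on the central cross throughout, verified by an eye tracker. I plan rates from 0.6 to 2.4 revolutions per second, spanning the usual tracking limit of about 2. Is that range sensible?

Saccades to a revolving target land inside its orbit at speeds that attention can still follow easily. When landing points provide the measurement, that forces a ceiling based on acceptable saccade amplitude: about 20°/s along the path to retain 85% of the radius, or roughly 0.3 rev/s on your circle.

Your participants, however, keep fixating and answer with a key. No saccade contributes to the response, so that ceiling does not apply. The attentional limit is the right guide, and you can go ahead with your range.

Use about seven rates from 0.6 to 2.4 rev/s, intermixed, and counterbalance blocks with and without listening. Outline the correct disc on half the trials, and exclude fixation breaks by a rule set in advance. Run a brief pilot to confirm that accuracy spans nearly perfect to nearly chance, adding a faster rate if needed.

Then fit each participant's accuracy against revolution rate, with chance fixed at 50%, and compare the rates giving 75% correct between the two conditions.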